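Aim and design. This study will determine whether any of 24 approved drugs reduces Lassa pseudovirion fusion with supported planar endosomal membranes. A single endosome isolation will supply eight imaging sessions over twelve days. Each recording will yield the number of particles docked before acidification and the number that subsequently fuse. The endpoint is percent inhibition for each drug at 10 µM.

Eligible material and analysis. Only endosomes held at 4 °C for no more than two weeks will be used. Routine aliquoting at −80 °C is excluded because it can produce malformed membranes that retain docking but lose fusion, mimicking drug activity. Each session must show a smooth membrane and fusion in the vehicle control. Efficiency will be fused particles divided by docked particles. Because refrigerated material may lose around 25% of its permissiveness over two weeks, inhibition will be calculated as 1 − (drug efficiency / vehicle efficiency), with both measured that day.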